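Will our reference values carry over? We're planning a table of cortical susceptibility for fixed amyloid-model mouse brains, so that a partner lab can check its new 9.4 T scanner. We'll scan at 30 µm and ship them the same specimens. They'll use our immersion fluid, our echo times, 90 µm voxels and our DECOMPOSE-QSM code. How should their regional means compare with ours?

You're treating a fitted quantity as a property of the specimen while changing the grain at which it is observed. A plain average survives regrouping into bigger bins. An estimate of two competing contributions may not, because structure finer than a bin is lost before the estimate is made.

Your fine structure is the plaques, which are largely diamagnetic and usually under 70 µm. Their dilution, along with inadequate sampling of their fields, is probably why voxel size matters here. Your partners could spend weeks troubleshooting a healthy scanner, or suspect iron contamination in transit.

Expect their mean paramagnetic component to be higher than yours, and their diamagnetic magnitude lower. The increase is a known behaviour in this tissue, which simple cancellation wouldn't predict, and there is no universal conversion factor. Give the table a column for each voxel size. Crop your k-space to 45, 60 and 90 µm without altering the field of view, and run each through unwrapping, background removal, per-echo inversion and decomposition, with kernels specified in physical units. List both components for the same vessel-free regions, and have them check against the 90 µm column.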